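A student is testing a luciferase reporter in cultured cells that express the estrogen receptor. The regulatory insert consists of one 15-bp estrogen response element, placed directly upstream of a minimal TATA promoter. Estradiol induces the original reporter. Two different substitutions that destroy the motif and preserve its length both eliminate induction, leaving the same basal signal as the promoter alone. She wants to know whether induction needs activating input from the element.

Start from what produces the light. The signal reflects basal transcription, the insert's contribution and transfection efficiency. Dividing by a cotransfected control reporter corrects for efficiency, so for each construct:

Induction = normalized signal with estradiol / normalized signal with vehicle.

In a natural enhancer, the insert's contribution comes from many interacting sites. A substitution might then damage a local complex and disable the other sites, or leave an adjacent repressor unopposed. Several mutants could all be silent even though the enhancer tolerated losing that region. Sorting this out takes a regional deletion, followed by inversions and mutations of neighboring sites.

Both explanations require other enhancer sequence, and this insert is just one response element. There is no remainder to disable and no neighboring site in the insert. Removing the region would simply recreate the promoter-only control.

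The ordinary comparison therefore holds. Calculate induction across independent transfections, and compare each mutant with the original and the bare promoter. Agreement between different substitutions makes an accidentally created site unlikely. She can conclude that this reporter's induction requires activating input from the element.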